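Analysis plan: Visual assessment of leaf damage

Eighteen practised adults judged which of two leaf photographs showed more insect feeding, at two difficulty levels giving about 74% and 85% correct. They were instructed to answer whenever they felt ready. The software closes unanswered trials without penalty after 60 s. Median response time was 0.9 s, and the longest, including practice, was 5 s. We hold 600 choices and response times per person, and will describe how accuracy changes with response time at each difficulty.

We will use a standard fixed-bound diffusion analysis. A response window calls for different treatment when people can learn it and it presses on their natural response times. They may then require diminishing evidence, even without penalties, so that omissions are rare and accuracy approaches chance at the limit. Here nobody came close to the 60 s cutoff or ever saw it operate. The absence of omissions therefore says nothing about urgency, and there is no deadline accuracy to estimate.

For each participant and difficulty, we will plot proportion correct in five equally populated response-time bins, then report group means with confidence intervals. The model will include a drift rate for each difficulty, drift variability, boundary separation and non-decision time. Slower responses may be somewhat less accurate while remaining above chance, as drift variability predicts. We will not extrapolate beyond the observed times.

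Since laboratories differ on how constant evidence requirements are, we will check the fitted model against observed response-time quantiles and slow-response accuracy, and report any systematic mismatch.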